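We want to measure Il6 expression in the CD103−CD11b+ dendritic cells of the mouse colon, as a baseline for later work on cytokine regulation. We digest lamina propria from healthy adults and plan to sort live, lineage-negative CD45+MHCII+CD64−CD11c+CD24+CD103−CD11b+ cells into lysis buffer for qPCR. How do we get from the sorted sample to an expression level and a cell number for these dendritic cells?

Start from what enters the tube. A gate collects every cell with the chosen markers, and in the colon three populations qualify:

- Conventional dendritic cells (DCs), numbering A, are CD14−CD26+.
- Colon-specific DCs, numbering B, are CD14+CD26+.
- Atypical macrophages, numbering M, are CD14+CD26−. They express MHCII, CD11c, CD11b and CD24 but lack CD64, F4/80, CD88 and CX3CR1.

The gate therefore holds N = A + B + M cells, of which B + M make up roughly 30%. If a, b and m are the transcript levels per cell, the sample's mean is (Aa + Bb + Mm)/N. The quantity you want is (Aa + Bb)/(A + B).

These macrophages express abundant Il6, so Mm can matter even when M is modest. Excluding CD14+ cells removes that term, but it also removes B, a Th17-inducing DC subset. CD26 is what separates B from M, which leads to this procedure:

1. Stain for both CD14 and CD26, keeping CD14 out of the dump channel.
2. From live, lineage-negative CD45+MHCII+ cells, exclude those expressing Ly6C, CD64 or CD88.
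3. Gate CD11c+CD24+ cells, then CD103−CD11b+ cells.
4. Plot CD14 against CD26. Set boundaries with staining controls, taking CD103+ DCs as the CD14−CD26+ reference and conventional macrophages as the CD14+CD26− reference.
5. Sort both CD26+ populations for qPCR, separately if possible.
6. Calculate recovered DCs as N × f, where f = (A + B)/N is measured in each mouse. Subtracting 30% would remove B along with M.

Sample matching regions, since both CD14+ subsets are abundant distally and the macrophages are also prominent proximally.

These assignments rest on one laboratory's steady-state adult mice and await precursor tracing. Check spare sorted cells: DCs should look dendritic and phagocytose weakly, while the macrophages should be vacuolated and readily ingest zymosan.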